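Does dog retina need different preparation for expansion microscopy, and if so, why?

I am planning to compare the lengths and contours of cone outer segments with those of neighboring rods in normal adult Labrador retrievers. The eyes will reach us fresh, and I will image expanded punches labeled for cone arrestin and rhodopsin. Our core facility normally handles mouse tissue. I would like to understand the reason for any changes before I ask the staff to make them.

Yes, ask for longer fixation, completed before dissection. Fix the eyecup for 3 hours in 4% paraformaldehyde and then for 24 hours in 2%. After that, cut 5 mm punches, peel the retina away from the pigment epithelium and expand normally, without freezing.

The effect itself is clear. With the 15 minutes in 4% paraformaldehyde used for mice, adult dog outer segments come through expansion badly damaged and irregularly swollen, spoiling the contours you want. The long schedule preserves both rods and cones visibly better, and the gel still expands about fourfold. Don't let normal connecting cilium widths persuade the facility otherwise, as you get those either way.

The reason is much less certain. One possibility is that lightly fixed membrane stacks cannot withstand gel processing. Another is that they tear earlier, while you punch and peel. Neither explanation has been established.

That uncertainty doesn't alter the advice, because an eyecup fixed fully before dissection is covered in both cases. Ask the staff to schedule the extra day and leave the retina attached until it is over.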